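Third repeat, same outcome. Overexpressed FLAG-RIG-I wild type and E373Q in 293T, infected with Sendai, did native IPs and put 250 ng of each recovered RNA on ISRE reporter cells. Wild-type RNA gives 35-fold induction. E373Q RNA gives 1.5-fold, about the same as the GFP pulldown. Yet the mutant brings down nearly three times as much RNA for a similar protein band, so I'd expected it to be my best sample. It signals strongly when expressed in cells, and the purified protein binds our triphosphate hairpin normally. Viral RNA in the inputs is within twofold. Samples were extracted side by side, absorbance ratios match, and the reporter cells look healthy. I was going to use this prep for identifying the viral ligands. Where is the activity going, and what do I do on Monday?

Your mutant is most likely loaded with host RNA in place of viral RNA. ATP hydrolysis releases RIG-I from host duplexes, while triphosphate ends tether it to viral ones. E373Q binds ATP but barely hydrolyses it, so it stays on self RNA, especially 28S rRNA, probably leaving little protein for viral ligands however well it binds a pure hairpin. It signals on that host RNA, which your reporters' wild-type RIG-I ignores. Near-background activity is therefore expected, whereas dilution alone would leave about a third.

On Monday, check this with your existing samples:

1. Run Bioanalyzer traces of pulldowns and inputs. A raised 28S:18S ratio only in the mutant pulldown would support this.
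2. Measure Sendai copy-back defective interfering (DI) RNA, 28S and 18S by RT-qPCR, as percent input. Similar DI recovery with more rRNA means dilution, while lower recovery suggests the bait is occupied. Compare input DI levels too, since total viral RNA can hide a drop in this main ligand.
3. Titrate both RNAs on reporters by fraction of eluate, keeping total RNA constant with inert carrier. Include a wild-type plus mutant mixture to test the less likely possibility of inhibition.

For ligand identification, use wild type, with input and GFP controls. Confirm that phosphatase removes its RNA's activity, as expected for triphosphate ligands. Depleting rRNA cannot restore ligands that were never captured, so deplete and sequence the mutant alongside only if it retains DI RNA. Otherwise, keep it as a self RNA comparison and include an uninfected E373Q pulldown next time, which I'd expect to yield nearly as much RNA.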